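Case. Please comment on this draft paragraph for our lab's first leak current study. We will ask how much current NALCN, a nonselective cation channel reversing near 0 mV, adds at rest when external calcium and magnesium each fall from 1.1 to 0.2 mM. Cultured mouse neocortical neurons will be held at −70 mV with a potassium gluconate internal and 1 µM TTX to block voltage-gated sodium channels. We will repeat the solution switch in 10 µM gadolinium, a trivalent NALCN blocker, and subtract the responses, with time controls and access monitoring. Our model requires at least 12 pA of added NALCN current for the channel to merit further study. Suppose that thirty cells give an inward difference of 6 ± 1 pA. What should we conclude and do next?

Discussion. Taken at face value, 6 ± 1 pA lies well below the 12 pA threshold. The subtraction isolates NALCN, however, only if gadolinium blocks it and leaves every other response to the solution switch unchanged.

Drift and changing access are already covered by the controls. Incomplete block would shrink the estimate, but 80 percent block would imply only 7.5 pA. Reaching 12 would require half the current to escape, which seems unlikely given the known micromolar potency of gadolinium. Block of other cation leaks opened by low divalents would inflate the estimate, so that cannot rescue the model.

The switch also does something besides opening NALCN. Calcium and magnesium screen negative membrane surface charge, and lowering them makes voltage sensors behave as though the cell had depolarized, even under perfect clamp. TTX removes the sodium channel contribution, but neocortical neurons are known to carry low-threshold potassium channels and HCN channels that can operate near −70 mV. The former would open further and the latter would close, both giving an outward change.

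That change would cancel if it were equal in gadolinium. But a trivalent ion binds strongly to surface charges and can take the place of the departing divalents, blunting the gating shift. The outward change would then occur mainly without blocker and survive subtraction, hiding inward NALCN current.

The size is plausible. With potassium gluconate inside, the potassium driving force is roughly 25 mV, so just 0.24 nS of extra conductance supplies 6 pA. A true 12 pA could therefore read as 6 pA, however many cells were averaged. This masking is a credible risk, though these data cannot show that it occurred.

The supported conclusion is a net gadolinium-sensitive response of 6 pA, which does not yet justify dropping NALCN. The next step is to repeat the same subtraction using a caesium-based internal with TEA to suppress potassium currents, and ZD7288 to block HCN channels. If the difference stays near 6 pA, NALCN fails the criterion. If it reaches 12 pA, further study is warranted.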